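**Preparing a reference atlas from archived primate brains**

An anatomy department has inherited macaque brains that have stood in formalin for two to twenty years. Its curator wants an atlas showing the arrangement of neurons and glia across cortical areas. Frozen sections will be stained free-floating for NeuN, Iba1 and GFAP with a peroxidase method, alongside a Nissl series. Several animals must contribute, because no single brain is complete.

The success of the neuronal plates rests chiefly on the individual antibody. A reagent that excels in recently fixed brain may fail in an archive, and clonality does not predict which will. In human cortex, rabbit monoclonal ab177487 can lose almost all labeling by five years, whereas mouse monoclonal ab104224 remains serviceable for about twenty. Support for this is limited, varies among laboratories, and may not extend to macaques. A local pilot is therefore essential.

1. Cut 50-μm sections of the same area from the oldest and newest brains.
2. Heat them in pH 6.0 citrate in a boiling bath for 20 minutes, then cool, quench, permeabilize and block.
3. Compare ab104224, starting at 1:5,000, with at least one other NeuN antibody.
4. Adopt one that labels neurons throughout the gray matter at both extremes, and standardize development.

Compare areas within one animal or between animals fixed for similar periods. Prolonged fixation tends to weaken NeuN, Iba1 and Nissl staining but may deepen GFAP, so unmatched plates can suggest regional differences that do not exist.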